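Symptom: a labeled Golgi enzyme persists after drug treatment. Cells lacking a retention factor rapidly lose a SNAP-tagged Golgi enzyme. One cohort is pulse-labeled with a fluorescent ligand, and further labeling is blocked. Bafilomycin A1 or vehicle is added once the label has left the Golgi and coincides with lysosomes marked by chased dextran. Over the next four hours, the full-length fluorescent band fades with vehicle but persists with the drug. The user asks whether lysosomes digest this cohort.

The ordinary interpretation applies here, and the result supports lysosomal digestion.

Bafilomycin can mislead when it is present for many hours while a protein still has to leave the Golgi. It apparently stalls that exit, so the protein is rescued upstream of the place where it would have been destroyed. In this experiment, the labeled molecules reached lysosomes before the drug went in. Their destination was observed in untreated cells, and any new enzyme held in the Golgi afterward carries no label. An exit block therefore cannot explain the preserved band, and there is no need to isolate lysosomes to answer this question.

Complete the usual chase analysis.

1. Collect a sample at the moment of drug addition, followed by matched drug and vehicle samples at several times over the four hours. Use the same solvent concentration throughout.

2. Measure the full-length band by in-gel fluorescence. An antibody blot would also count enzyme made after the pulse.

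3. Subtract background measured in untagged cells exposed to the same ligand. Correct for loading, and confirm that the detector is not saturated.

4. Calculate the fraction remaining by dividing each corrected signal by the corrected signal at drug addition. Plot this against time for both conditions.

5. Verify in a parallel well that bafilomycin abolishes staining with an acidotropic dye such as LysoTracker. Check that cells remain attached and healthy in both conditions, so that cell loss is not counted as degradation.

6. Repeat with independent cultures and compare the decay curves. If the decay is approximately exponential, fit a rate constant k and report the half-life as ln(2)/k. Partial protection is still informative, since raising the pH need not stop every protease.

If protection is reproducible, report that the labeled enzyme reaches lysosomes and is then degraded in a manner that depends on acidification.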